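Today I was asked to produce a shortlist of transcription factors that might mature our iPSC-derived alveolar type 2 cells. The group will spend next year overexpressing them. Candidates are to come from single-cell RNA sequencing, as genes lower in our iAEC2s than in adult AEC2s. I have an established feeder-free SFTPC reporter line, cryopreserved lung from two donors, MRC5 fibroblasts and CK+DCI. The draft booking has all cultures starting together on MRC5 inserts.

My shortlist will only be useful if the expression gap belongs to the cells we normally grow. The draft would create an extra gap. MRC5 lowers SFTPC and NKX2-1 in iAEC2s within a week and sends some into a KRT17-positive, KRT5-negative transitional state. I could end up nominating NKX2-1 just to repair something I caused. So the iAEC2s stay feeder-free, while the primary cells keep the fibroblasts they need.

A shared start is also wrong. iAEC2s fill a culture roughly three times sooner, and KRT8 and KRT17 creep up if they sit. With capture as day 0, my plan is this:

1. I'll pilot growth rates, since the dates are only working values. Evidence for the feeder effect covers just one iPSC line, fibroblast line and medium, so I'll also measure SFTPC and KRT17 after a week with and without MRC5.
2. On day −21, I'll seed 5,000 sorted primary AEC2s with 50,000 fibroblasts per 24-well insert, in 100 µL of 1:1 Matrigel and medium. I won't passage them.
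3. On day −7, I'll plate iAEC2s alone in droplets at 400 cells/µL, and at 10,000 per insert to control for format.
4. I'll feed CK+DCI every other day, with 500 µL under inserts.
5. On day 0, with confluence similar, I'll also isolate uncultured AEC2s from both donors. Otherwise I'd miss maturation genes that culture suppresses.
6. I'll sort live cells, selecting EPCAM-positive ones from cocultures. I expect over 95% of iAEC2s to be reporter-positive, but gating on that would conceal drift.
7. I'll look for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4, then calculate Pearson correlations over about 3,000 variable genes.
8. I'll score maturation and rank candidates within cell cycle phases, because dividing cells look less mature.

The shortlist will carry a note that feeders and culture length remain confounded with cell origin.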